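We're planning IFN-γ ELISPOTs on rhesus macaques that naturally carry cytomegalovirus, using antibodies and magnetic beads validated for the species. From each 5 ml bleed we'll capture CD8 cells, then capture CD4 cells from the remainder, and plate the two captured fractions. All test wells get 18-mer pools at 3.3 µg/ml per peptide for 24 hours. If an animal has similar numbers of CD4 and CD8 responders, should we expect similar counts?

Cross-reactivity is the first thing people query in monkeys, but your reagents are already validated.

I'd look at the assumption that two cell types work equally well once purified. An assay of function counts only cells that have what they need, so stripping away bystanders can hide responders in one population while sparing the other.

Human cells show this imbalance. Their CD8 cells do about as well on beads as in CD4-depleted PBMCs, probably through mutual peptide presentation. Their CD4 cells fall to roughly a third, possibly for want of the accessory cells that you would be discarding. Your peptide dose also appears to lower human CD4 counts about threefold, for reasons unknown. Those CD4 figures rest on little evidence, and for macaques and other beads this is only a suspicion. Still, I would anticipate a spurious tilt towards CD8.

Provisionally, stop after the anti-CD8 step. Plate the bound cells at 3.3 µg/ml per peptide, and use everything unbound for CD4 wells at 0.33 µg/ml. Test this in a few responding animals, using equal starting cell numbers: compare bound CD8 cells with CD4-depleted PBMCs, and bound CD4 cells with CD8-depleted PBMCs, across both doses with matched DMSO. Adopt the single separation if the CD8 counts agree, and give each fraction the dose at which it performs best.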